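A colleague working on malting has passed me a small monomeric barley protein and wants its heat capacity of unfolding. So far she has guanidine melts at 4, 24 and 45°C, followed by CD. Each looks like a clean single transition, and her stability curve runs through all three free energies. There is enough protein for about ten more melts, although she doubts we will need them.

Each of these free energies comes from assuming two states and extrapolating to zero denaturant, and ΔCp comes from how they bend with temperature. Three values fix three parameters exactly, so her perfect fit tests nothing.

The 4°C value concerns me most. In wild-type E. coli RNase H, apparent stability stops falling below 15°C, and including that region makes ΔCp too small. That is established for just one protein, so ours might deviate differently or not at all.

I will spend the material on duplicates at 10, 17, 31 and 38°C and repeats at 4 and 45°C, leaving cold samples at least overnight. Using 17°C upward, I will fit ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)] in kelvin, with Ts the temperature of greatest stability and ΔHs its enthalpy.

Then I will predict the two coldest temperatures. A systematic miss beyond replicate and prediction error means excluding and reporting them, and checking that ΔCp holds steady at a higher cutoff. If they agree, I keep them, since they pin down the curvature strongly.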